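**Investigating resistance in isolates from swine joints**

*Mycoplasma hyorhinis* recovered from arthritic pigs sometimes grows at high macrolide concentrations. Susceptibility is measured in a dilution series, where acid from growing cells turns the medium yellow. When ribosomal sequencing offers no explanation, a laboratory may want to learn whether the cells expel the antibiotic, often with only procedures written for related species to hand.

Compare inhibitory concentrations with and without reserpine, but first establish a harmless dose, because slowed growth imitates pump inhibition. Tolerance differs among mycoplasmas. The 20 µg/mL used in *M. hominis* inhibits *M. hyopneumoniae*, where 5 µg/mL can preserve growth and still increase macrolide susceptibility several hundredfold. Neither dose can be assumed safe for *M. hyorhinis*. Grow it without antibiotic in 0, 5, 10 and 20 µg/mL, keeping solvent equal. Take the highest level that does not postpone yellowing, trying lower ones if needed, and confirm unchanged daily colony counts for 96 hours.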